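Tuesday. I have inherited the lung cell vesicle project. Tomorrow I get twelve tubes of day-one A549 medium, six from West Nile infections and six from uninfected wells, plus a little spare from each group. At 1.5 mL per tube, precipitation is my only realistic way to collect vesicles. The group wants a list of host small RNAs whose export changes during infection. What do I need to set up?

My pellets would contain virus too, and deleting its reads wouldn't restore depth. Virions tolerate heat less well than vesicles, so I can open them selectively. Would warming suffice? No, infectivity would go, but some viral RNA would linger. I need RNase waiting when they open.

So I'll clarify all twelve, add RNase A to 1 U/mL, hold at 56°C for an hour, spin cold at 3,000 × g for 15 minutes, and precipitate the supernatants. Cargo preservation isn't well established, so I'll check host RNAs, viral RNA and infectivity using the spare medium first.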